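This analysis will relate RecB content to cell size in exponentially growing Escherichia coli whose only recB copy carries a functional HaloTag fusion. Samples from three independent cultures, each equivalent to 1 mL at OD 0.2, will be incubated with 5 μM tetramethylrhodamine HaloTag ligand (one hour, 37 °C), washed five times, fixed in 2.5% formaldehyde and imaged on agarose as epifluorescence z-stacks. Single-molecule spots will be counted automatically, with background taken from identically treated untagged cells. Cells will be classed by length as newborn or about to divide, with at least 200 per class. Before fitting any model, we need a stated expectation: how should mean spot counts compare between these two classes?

During steady exponential growth, a cell must on average double its RecB content between birth and division, so the question is whether labelling or counting distorts that ratio.

Incomplete labelling is worth considering, since the ligand must cross the envelope and faces efflux. However, 5 μM in 1 mL supplies about 3 × 10^15 dye molecules for roughly 10^8 cells, each holding only a handful of RecB molecules. HaloTag reacts quickly and covalently, so even a cytoplasmic concentration a hundredfold below the external one should label most tags within minutes. Moreover, missing the same fraction in both classes leaves the ratio intact. To reduce it from 2 to 1.5, long cells would need to label a quarter less efficiently than short ones, which is unlikely given their similar width and envelope. Any growth during washing likewise dilutes the label similarly in both classes.

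Neighbouring molecules can also merge into one spot. This should cause only modest undercounting at RecB's abundance, and because long cells have twice the molecules in twice the space, their fractional loss is similar.

I would therefore state that cells about to divide should show about twice the mean spot count of newborns, after background subtraction, with roughly constant spots per unit volume. Because length bins include cells slightly after birth and before division, the measured ratio should track the ratio of the classes' mean volumes, roughly 1.7 to 2.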